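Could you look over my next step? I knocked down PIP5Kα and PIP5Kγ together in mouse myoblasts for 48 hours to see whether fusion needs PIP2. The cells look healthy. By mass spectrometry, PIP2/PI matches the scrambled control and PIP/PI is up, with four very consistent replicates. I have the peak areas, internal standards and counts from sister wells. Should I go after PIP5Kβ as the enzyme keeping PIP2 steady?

Check whether PI itself fell before you pursue another isoform. The double knockdown can lower PI in viable cells, although nobody can assume that it does so in myoblasts. Your ratio's fold change equals the fold change in PIP2 per cell divided by that in PI per cell. Losing a fifth of both would leave PIP2/PI flat and lift PIP/PI by a quarter without any extra PIP.

Divide PI by its internal standard alone, compare identically seeded wells within each experiment, and use your counts to allow for cell number. Keep the ratios only if the confidence interval excludes a shift that would change your interpretation.

Otherwise, express each standard-corrected lipid per cell. This may be too noisy, since you need about 16 × (CV/d)² replicates per group, where CV is the controls' coefficient of variation and d is the fractional change sought. If four cannot resolve it, call PIP2 undetermined and titrate a pan-PIP5K inhibitor for 30 minutes, checking PI again. Blot PIP5Kβ once you know PIP2 is maintained.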